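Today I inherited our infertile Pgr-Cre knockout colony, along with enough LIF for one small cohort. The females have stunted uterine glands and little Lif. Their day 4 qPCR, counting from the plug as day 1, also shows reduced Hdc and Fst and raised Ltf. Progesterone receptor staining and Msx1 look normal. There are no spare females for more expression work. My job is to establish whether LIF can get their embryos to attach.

Day 4 is tempting, but this weak progesterone response may mean the uterus isn't primed until later. I could spend everything on a false negative. With one attempt, I'll inject 50 µg intraperitoneally at 09:00 on day 5, give other mutants vehicle, and compare blue bands on day 6. That timing is borrowed from a single line, so failure would send me back to measure our own lag. Success would establish attachment only. If decidua later prove weak, induced diapause will let me test longer progesterone priming.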